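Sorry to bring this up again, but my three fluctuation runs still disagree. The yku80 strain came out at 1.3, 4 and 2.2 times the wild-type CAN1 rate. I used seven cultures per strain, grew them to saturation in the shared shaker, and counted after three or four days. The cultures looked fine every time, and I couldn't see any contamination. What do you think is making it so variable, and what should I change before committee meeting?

Most likely it's sampling noise. With seven cultures, each rate is imprecise and the ratio is worse, so 1.3, 4 and 2.2 are all compatible with a roughly twofold increase.

1. Reanalyze your existing counts by maximum likelihood, using rSalvador or FluCalc, and plot each strain's rate with 95% confidence intervals by run. Broad overlap supports noise, while clear separation shows which strain is shifting.
2. Run 24 to 30 cultures per strain side by side, twice if time allows. Start each with about 1,000 cells to avoid carrying in mutants, using two or three independent isolates per strain.
3. Put a temperature logger in the shaker. Because yku80 cells are temperature sensitive, warm spells could affect them selectively. Move if it won't hold 30°C. Even in healthy-looking cultures, telomere uncapping can leave native CAN1 single-stranded and hypermutable in some cells. Resection may not reach that far in yku80, but if larger runs still disagree, compare both strains at 23°C and the shaker's warmest reading.
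4. Harvest at a fixed time and get viable counts from at least four cultures per strain, aiming for 100 to 200 colonies per plate, since errors here feed straight into the rate.
5. Always count on day four with the same size cutoff, because slower colonies can be missed on day three. Counting one set on both days will show whether that mattered.

If time is short, one large run is worth more than another two small ones. For committee, show all the runs and say they suggest a modest increase, around twofold, whose size you're now pinning down.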